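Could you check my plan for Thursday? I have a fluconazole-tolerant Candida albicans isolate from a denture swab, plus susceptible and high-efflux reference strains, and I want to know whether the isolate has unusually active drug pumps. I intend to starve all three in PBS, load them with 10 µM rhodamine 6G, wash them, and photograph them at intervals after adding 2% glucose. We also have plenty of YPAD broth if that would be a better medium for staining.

Keep the PBS. Buffer loading is a problem with coumarin-tagged azoles, which can leave even susceptible cells dark unless they are growing in rich medium. Your dye is rhodamine 6G, which loads well into starved cells and poorly in YPAD.

Starve, load and wash as planned, and check that all three strains start bright. Split each suspension, add glucose to one half, and image both halves at fixed settings. If the isolate shows faster glucose-dependent fading than the susceptible reference, as the high-efflux reference should, read that as increased efflux.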